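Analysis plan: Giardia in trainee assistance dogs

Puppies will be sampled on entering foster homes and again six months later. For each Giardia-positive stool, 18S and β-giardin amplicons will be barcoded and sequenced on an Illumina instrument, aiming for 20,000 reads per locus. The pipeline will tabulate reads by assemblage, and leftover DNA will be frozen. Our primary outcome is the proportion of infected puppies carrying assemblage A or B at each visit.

Read tables containing only C or D will not count as negative results. Deep sequencing can recover rare products, but it still reads only what the PCR copied. Both planned targets often miss B in mixtures, and greater depth cannot be relied on to repair that shared bias.

Additional testing. All positive stools will also undergo glutamate dehydrogenase sequencing and A- and B-specific PCRs, regardless of agreement between the first loci.

Validation. Evidence about primer preferences is sparse, so we will challenge each assay with A or B diluted into C or D DNA. For each assemblage, we will also divide each assay's detections by the samples detected by any assay, recognising that this overstates sensitivity.

Classification. Reliable A or B from any assay will count as "yes", with unexpected findings repeated. "No" will require successful testing by assays shown to reveal both in mixtures. All other samples will be "undetermined", whatever their read count.

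Reporting. For each visit, we will present positives over all infected puppies as a minimum, beside the undetermined count, without applying correction factors.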